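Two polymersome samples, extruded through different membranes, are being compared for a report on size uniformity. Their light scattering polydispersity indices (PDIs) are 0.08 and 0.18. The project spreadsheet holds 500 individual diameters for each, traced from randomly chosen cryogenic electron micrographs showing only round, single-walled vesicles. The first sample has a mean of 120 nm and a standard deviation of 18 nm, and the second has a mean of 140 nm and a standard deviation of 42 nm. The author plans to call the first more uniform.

Widths inferred from PDI can misrank vesicles because the underlying signal pools particles by brightness. These diameters, however, were measured individually on hundreds of undried vesicles, so that weighting never enters.

Each vesicle carries weight 1/N, giving the mean m = Σd/N and the sample variance s² = Σ(d − m)²/(N − 1). Dividing s by m removes the size scale, yielding 18/120 = 15% and 42/140 = 30%. With 500 vesicles apiece, sampling error is far smaller than that gap. The author can report both spreads and call the first sample more uniform, as planned.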